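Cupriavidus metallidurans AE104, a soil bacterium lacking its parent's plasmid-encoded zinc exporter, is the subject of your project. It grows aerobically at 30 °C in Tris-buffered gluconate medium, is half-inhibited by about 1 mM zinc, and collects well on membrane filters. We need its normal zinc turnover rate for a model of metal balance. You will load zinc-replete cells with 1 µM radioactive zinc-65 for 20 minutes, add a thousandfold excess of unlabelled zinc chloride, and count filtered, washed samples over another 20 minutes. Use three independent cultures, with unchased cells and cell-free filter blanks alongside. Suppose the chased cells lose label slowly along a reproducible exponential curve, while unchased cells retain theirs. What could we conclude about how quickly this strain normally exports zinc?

A thousandfold excess over 1 µM is 1 mM zinc, the concentration that half-inhibits this strain. A chase reports normal turnover only if it changes the isotope ratio while leaving the cells' physiology alone. This one moves the cells from ordinary zinc supply into substantial zinc stress at the moment measurement begins.

Lacking the plasmid exporter does not leave AE104 without efflux. It retains chromosomal systems, including the zinc-inducible pump ZntA, which can respond within a 20-minute chase. Incoming zinc could also displace label from proteins and make it available for export. Both effects would accelerate loss. In the other direction, a swelling internal pool would dilute the label competing for the pumps, and toxicity could impair transport. Slow loss of radioactivity could then accompany a large outward flow of zinc, so the observed rate is not even a secure upper or lower limit on the normal one.

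Retention by unchased cells does not settle the matter. They remain in radioactive medium, where uptake can replace whatever leaves, so steady counts are compatible with either fast or slow exchange. Likewise, a reproducible exponential shows that the response is consistent, but stressed cells can produce such a curve just as well as undisturbed ones.

The mechanics of counting are less troubling. The cells collect well, blanks reveal zinc bound to filters, and zinc-65 has a half-life of about 244 days, making decay negligible. None of this, however, corrects for the altered state of the cells.

The curve would describe label loss during a sudden 1 mM zinc challenge, and it very probably cannot supply the normal export rate or show that normal export is slow. For the model, collect the loaded cells and transfer them into warm, otherwise identical medium with unlabelled zinc at the loading concentration, using enough volume to make recapture negligible. Measure total cellular zinc alongside the counts to confirm that the pool stays steady while the label leaves.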